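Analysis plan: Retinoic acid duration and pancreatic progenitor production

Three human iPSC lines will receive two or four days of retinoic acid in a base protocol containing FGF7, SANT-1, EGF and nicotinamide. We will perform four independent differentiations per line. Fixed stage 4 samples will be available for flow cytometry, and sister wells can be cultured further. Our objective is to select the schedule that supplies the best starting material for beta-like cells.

Schedules are conventionally ranked by high PDX1/NKX6.1 positivity and few early endocrine cells, but cultures meeting both criteria can fail at induction. Because our medium lacks a BMP inhibitor, the double-positive population itself may carry an intestinal program.

We will therefore stain CDX2 in the same tube, with definitive endoderm as the negative control, and plot it against NKX6.1. For each run, we will report progenitor abundance and this quantity:

CDX2 share = PDX1+/NKX6.1+/CDX2+ events ÷ all PDX1+/NKX6.1+ events.

No validated threshold exists, and CDX2 is not a proven cause of failure. We will calibrate the share against final yield within each line.

High shares will trigger an additional arm receiving 50 ng/mL Noggin across stages 2–4, which must reduce CDX2 while retaining progenitors. Stage 2 LDN193189 alone will not substitute, as it can satisfy both requirements while leaving endocrine output unimproved.

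All shortlisted arms and the existing protocol will undergo the same induction. NEUROD1 and NKX2.2 at about three days will provide an interim reading. C-peptide+/NKX6.1+ yield will determine selection.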